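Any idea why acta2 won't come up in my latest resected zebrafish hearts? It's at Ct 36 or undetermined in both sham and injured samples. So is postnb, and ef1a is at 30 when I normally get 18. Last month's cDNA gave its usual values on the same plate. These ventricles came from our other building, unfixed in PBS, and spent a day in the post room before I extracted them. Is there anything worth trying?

The RNA most likely degraded during that day in PBS. A 12 cycle shift in ef1a means roughly 4,000-fold less amplifiable template, enough to push acta2 and postnb out of range. Last month's cDNA clears the primers and qPCR, though not this extraction or reverse transcription.

One check is worthwhile: run the leftover RNA on a high sensitivity TapeStation or Bioanalyzer Pico assay, and quantify it by Qubit. NanoDrop won't reveal degradation. The possibilities, likeliest first, are these:

1. The RNA is degraded. You'll see short fragments and weak or absent ribosomal peaks, and will need new tissue. Random priming and amplicons under 100 bp can help with moderate damage, but I wouldn't trust fold changes after a loss this large.

2. The RNA was lost during extraction. You'll see very little, but what remains may be intact. Ventricles give tiny pellets, so next time pool three to five per sample and add about 10 µg of glycogen, or use a micro column.

3. The reverse transcription failed or was inhibited. If the RNA looks good, repeat it neat and diluted 1:5, alongside a known good RNA and a mixture of the two. If the good RNA works alone but fails in the mixture, clean up your samples. If it fails alone, replace the reagents.

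For the repeat, have the ventricles put straight into at least ten volumes of RNAlater at dissection and kept at 4°C overnight, after which they'll tolerate a day in transit. Alternatively, homogenise them in TRIzol on the spot, or snap freeze them and carry them over on dry ice. Send prefilled, labelled tubes ahead and arrange a direct handover. Check that ef1a is back near 18 in one spare sample before processing the rest.

If any hearts from the same surgeries were fixed promptly, postnb in situ hybridisation could still give you an answer from this cohort. For fibroblast activation, rely on postnb and fn1a/b, since fibroblasts in resected zebrafish hearts induce little or no acta2 (α-SMA), and it may stay flat even with good RNA.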